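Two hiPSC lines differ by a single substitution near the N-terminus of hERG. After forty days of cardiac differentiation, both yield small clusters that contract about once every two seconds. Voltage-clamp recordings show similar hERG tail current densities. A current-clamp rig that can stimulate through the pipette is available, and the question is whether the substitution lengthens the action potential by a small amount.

A quick paced comparison could wrongly declare these lines identical. To see why, consider how each APD value is produced.

APD depends on channel properties, cycle length and starting voltage. Even at equal current density, faster hERG deactivation leaves less outward current in late diastole. Spontaneous beats then start more depolarised, which probably changes other channels' availability. Pacing equalises cycle length, but by interrupting diastole it can also equalise starting voltage, removing part of the variant's effect.

A cluster also contributes a value only if it recovers before the next stimulus. Fast pacing therefore trims the long end of the APD distribution. The procedure follows from these two losses.

1. Prespecify spontaneous and paced APD90, correcting for two tests.
2. Record 1–2 minutes of stable spontaneous activity first, without holding current.
3. Pace at 1 Hz for about a minute, using 3 ms pulses at 1.2–1.3 times threshold. If natural beats intrude, use the slowest rate controlling both lines.
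4. Go down towards 0.2 Hz as beating permits, then try 2, 3 and 4 Hz. Report capture fractions, and base the paced comparison on the slow rates.
5. Average at least ten consecutive stable beats per condition. Measure APD20, APD50, APD90, cycle length, amplitude, maximum upstroke velocity, the most negative diastolic voltage and the take-off voltage just before the upstroke or stimulus.
6. If only spontaneous APD differs, examine rate. It is an unlikely explanation unless the longer-APD line is slower, in which case compare overlapping cycle lengths. Validate any correction formula against your paced data.
7. Look for depolarised take-off, slower upstroke and longer APD20, with take-off converging under pacing. Corroborate with deactivation kinetics and monolayer field potentials at 0.8 Hz.

The mechanism is inferred from narrow evidence, and may not hold in quiescent cells or at a fixed diastolic voltage. Comparing the genotype gap between modes indicates how much pacing hides in your lines.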